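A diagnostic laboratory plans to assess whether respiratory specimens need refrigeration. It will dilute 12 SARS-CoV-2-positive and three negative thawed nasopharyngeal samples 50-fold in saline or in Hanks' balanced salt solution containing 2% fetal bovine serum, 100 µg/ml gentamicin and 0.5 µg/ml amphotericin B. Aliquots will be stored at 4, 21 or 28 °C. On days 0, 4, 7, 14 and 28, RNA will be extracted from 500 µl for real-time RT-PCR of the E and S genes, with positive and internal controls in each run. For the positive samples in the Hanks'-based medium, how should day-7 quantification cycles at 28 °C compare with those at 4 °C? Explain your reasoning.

Let's begin with what has to survive. RT-PCR needs only short stretches of the E and S genes, so the virus can lose infectivity without losing signal. Much of that RNA is sheltered within virions or associated with protein and membranes. Exposed RNA may be degraded by specimen or serum nucleases, but much of that loss would happen early and at either temperature.

We should consider whether swab microbes could grow in the serum at 28 °C and destroy RNA or inhibit the reaction. To add about three cycles, they would have to remove roughly 90% of the amplifiable target, which would probably take substantial overgrowth. Here we have a frozen and thawed inoculum, diluted 50-fold, facing a high gentamicin concentration plus amphotericin B. A resistant organism could spoil an occasional tube, but is unlikely to shift the whole set. Extraction also removes most inhibitors, and the internal control would flag important carry-over.

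Warmth will speed ordinary RNA decay somewhat, but we would need to lose half the target to move just one cycle, and protected RNA should decay slowly over a week.

So we expect day-7 Cq values at 28 °C to be essentially the same as at 4 °C for both genes, roughly within one cycle, with any small drift being upward. The positives should stay positive, although a sample diluted close to the detection limit could drop out at either temperature.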